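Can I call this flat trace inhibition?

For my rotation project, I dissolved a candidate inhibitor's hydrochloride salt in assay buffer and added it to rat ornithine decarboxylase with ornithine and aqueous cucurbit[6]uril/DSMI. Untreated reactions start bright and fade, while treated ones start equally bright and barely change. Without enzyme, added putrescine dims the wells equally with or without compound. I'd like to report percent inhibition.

These traces fall because newly made putrescine ejects DSMI from cucurbit[6]uril. Flatness can mislead when a stock brings in DMSO, which also ejects the dye and, at a routine 0.5%, leaves wells dim from the start.

You dissolved your compound in buffer, so that concern does not apply, and your spike shows that the reporter still responds. Yes, this is inhibition. Take initial slopes within the reporter's linear range, subtract enzyme-free drift, and report 100 × (1 − treated slope/untreated slope), along with the dose and the variation among replicates.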